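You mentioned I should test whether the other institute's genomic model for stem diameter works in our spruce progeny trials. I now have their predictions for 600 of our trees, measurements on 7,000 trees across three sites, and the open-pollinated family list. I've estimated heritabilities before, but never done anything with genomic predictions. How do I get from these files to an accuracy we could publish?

Fit a bivariate model and report the genetic correlation between prediction and diameter as your accuracy.

1. Confirm that your trees weren't in their training set, and note any shared parents.
2. Merge the files, keeping all 7,000 trees with absent predictions coded as missing. Build the pedigree with known mothers and unknown fathers.
3. Use your usual individual-tree diameter model, including site, block, provenance and site-specific residuals. Give the prediction a mean, provenance and additive effect. Estimate its residual variance and residual covariance with diameter, since genotype and pedigree errors could otherwise bias the accuracy. If that variance converges to zero, fix it near zero and drop the covariance.
4. Publish the correlation with its standard error, by site too if families rerank, and the prediction's heritability.

Open-pollinated pedigrees are approximate, so also report the correlation of predictions with adjusted diameters divided by the square root of diameter heritability, bootstrapping families for an interval.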